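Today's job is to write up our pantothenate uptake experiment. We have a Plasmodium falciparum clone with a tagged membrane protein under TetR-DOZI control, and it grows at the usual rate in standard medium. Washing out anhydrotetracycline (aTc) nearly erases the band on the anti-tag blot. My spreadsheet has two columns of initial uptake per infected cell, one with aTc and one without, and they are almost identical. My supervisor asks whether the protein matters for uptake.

Both columns could be low. Tagging or incomplete rescue might impair uptake even on aTc, and rich medium could keep growth normal. Dividing one column by the other would erase that defect.

I need the unmodified parent assayed alongside, stage-matched, with and without aTc. From the uptake rates I will calculate B = clone(+aTc)/parent(+aTc), then W = clone(−aTc)/clone(+aTc), with confidence intervals. Their product is the share of normal uptake remaining, provided the parent ignores aTc. If B is low, I will write that the clone starts out impaired and that withdrawal adds nothing detectable. I cannot yet call the protein unnecessary.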